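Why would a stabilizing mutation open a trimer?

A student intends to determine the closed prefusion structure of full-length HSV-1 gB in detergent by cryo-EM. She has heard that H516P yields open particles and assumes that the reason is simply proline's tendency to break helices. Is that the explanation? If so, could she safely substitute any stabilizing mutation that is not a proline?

Both H516P and N511P trap this protein in an open, primed conformation, with a cracked apex and a kink near residue 511. The effect is established, but its cause is less certain. The student's explanation is a likely one: the central helix is straight in both closed and postfusion gB, so a proline intended to penalize the postfusion form would penalize the closed form too. Disturbed packing within the helix bundle is another candidate.

Her practical inference fails on either account. H534F introduces no proline, yet it also eliminates the closed state.

Fortunately, she needs no stabilizing mutation to obtain closed particles. Wild type is about three-quarters or more closed, with roughly a tenth open and a tenth postfusion. Where uniformity is essential, the S392C/A527C disulfide, used without a proline, removes both minor populations from detection, at the price of distorting the loop carrying residue 392.

For a native structure, she should express wild type, subclassify in three dimensions, and refine the class with a sealed apex and straight, tightly bundled helices.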